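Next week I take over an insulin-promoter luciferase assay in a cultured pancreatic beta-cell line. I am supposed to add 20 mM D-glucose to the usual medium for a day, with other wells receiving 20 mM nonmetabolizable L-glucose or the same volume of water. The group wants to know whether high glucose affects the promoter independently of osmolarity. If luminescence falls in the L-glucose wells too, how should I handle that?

A sugar that cannot be metabolized can still have effects beyond osmolarity. In C. elegans, 40 mM L-glucose for a day turns down an ins-1 insulin-like reporter in the BAG neurons, just as D-glucose does, and matched sorbitol fails to. I cannot assume that this carries over to beta cells, but if it does, subtracting my L-glucose wells would hide part of the effect we want.

I will lay out the plate with four treatments: water and 20 mM each of D-glucose, L-glucose and sorbitol. If this line consumes sorbitol, those wells get a solute that it cannot use. Then I will contrast each glucose with water and with sorbitol and inspect the confidence intervals, because noisy sorbitol wells could miss significance while concealing a real change.

A similar fall with every solute would make me suspect osmolarity and confirm it with an unrelated compound. A fall confined to D-glucose would let me keep the existing control. If L-glucose is distinct from both water and sorbitol, I will abandon its subtraction and report D-glucose relative to sorbitol.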